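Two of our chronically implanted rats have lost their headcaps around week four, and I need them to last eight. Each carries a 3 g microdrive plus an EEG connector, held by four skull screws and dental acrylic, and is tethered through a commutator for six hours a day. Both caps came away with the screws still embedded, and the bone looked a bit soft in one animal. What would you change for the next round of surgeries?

I'd improve the anchorage and asepsis, since screws coming out with the cap mean the bone let go. Softening suggests low-grade infection or drilling heat.

Use six to eight sterile screws across several skull plates, including lateral ones. Drill undersized holes slowly under saline and avoid overtightening. Remove all periosteum, dry the skull and apply Metabond or Super-Bond, then add acrylic in thin layers to limit heat. Keep the margins smooth.

Allow 10 to 14 days before tethering, counterbalance the cable, check that the commutator turns freely and support the cap when plugging in.

Have your vet culture the soft bone if it's available. Pus points to infection, while clean, enlarged holes suggest heat or mechanical loading.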